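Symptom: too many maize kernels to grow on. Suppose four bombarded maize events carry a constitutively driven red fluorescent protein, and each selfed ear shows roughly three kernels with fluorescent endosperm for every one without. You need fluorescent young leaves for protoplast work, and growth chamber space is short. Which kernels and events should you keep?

Keep all four events until you have seen their seedlings. In bombarded emmer wheat with mostly multicopy inserts, fluorescent endosperm can accompany dark seedlings, sometimes throughout an event, and a 3:1 ratio is no safeguard. For maize, this is a risk worth a week's check. Sprout about 30 fluorescent kernels per event on damp paper, alongside some dark kernels and wild type, and inspect the leaves. Where all the positive kernels give fluorescent leaves, sort by kernel with spot checks. Where a few fail, pick individual seedlings. Where most fail, use another event.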